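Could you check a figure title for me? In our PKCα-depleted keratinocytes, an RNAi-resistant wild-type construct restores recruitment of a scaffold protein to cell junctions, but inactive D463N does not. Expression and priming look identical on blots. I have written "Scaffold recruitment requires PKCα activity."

For now, write "D463N fails to restore recruitment." Although primed, D463N binds ATP over 1,000-fold more weakly than wild type and may lose non-catalytic functions too. D463H is just as inactive, but binds ATP better and often matches or exceeds wild-type behavior.

Repeat with both mutants, wild type, and vector at matched expression, and titrate their ATP binding. Rescue by either makes catalysis dispensable there, though D463H might act by bypass. Two failures support your title if one mutant is regulated normally. Experience differs among labs, so check PMA-induced turnover in your keratinocytes.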